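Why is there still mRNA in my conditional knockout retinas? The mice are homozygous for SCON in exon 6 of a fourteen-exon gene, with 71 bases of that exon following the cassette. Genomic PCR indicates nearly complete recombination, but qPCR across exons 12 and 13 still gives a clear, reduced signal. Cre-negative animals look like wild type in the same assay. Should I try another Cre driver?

First measure the exon 6–7 junction in all three groups, expressing both assays as 100 × 2^(−ΔΔCt) percent of wild type. SCON's donor can splice directly to exon 7, dropping those 71 bases from some transcripts before Cre and essentially all afterwards. Your distant assay still counts them. Alleles vary and the frequency is unknown, so check for a lower value at exon 6–7, even without Cre. Losing 71 bases shifts the frame, so if that junction vanishes after Cre, your residual signal is compatible with a null. Confirm protein loss.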